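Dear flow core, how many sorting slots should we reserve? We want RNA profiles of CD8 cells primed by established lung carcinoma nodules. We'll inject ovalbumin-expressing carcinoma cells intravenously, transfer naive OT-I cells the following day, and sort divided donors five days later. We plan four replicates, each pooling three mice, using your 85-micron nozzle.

Please settle the transfer day before booking. A sample taken close to an inoculation can carry the inoculation's signature, and replication only reproduces it. Your profiles might describe effectors induced by dying injected cells and be mistaken for the response to nodules.

In lung melanoma, good day 1 priming is probably such an artifact. Small established nodules can activate CD8 cells while leaving most unable to make IFNγ, without needing to progress or reach the node. Labs disagree on this, and although lung carcinoma can cause a similar defect, your line needs its own check.

Book analyzer time first. Compare day 1 and day 7 transfers with unchallenged recipients, reading CD69 at 24 hours and division and IFNγ at five days in parallel mice. Then calculate sorting slots from the day 7 yield, and profile that group, keeping day 1 as a positive control.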